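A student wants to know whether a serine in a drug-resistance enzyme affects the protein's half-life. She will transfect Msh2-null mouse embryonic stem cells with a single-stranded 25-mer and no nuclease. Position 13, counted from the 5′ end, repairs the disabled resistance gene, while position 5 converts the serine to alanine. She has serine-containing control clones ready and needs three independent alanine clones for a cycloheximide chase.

Only a short central stretch of such an oligo usually reaches the genome, apparently because an endonuclease cuts off the 5′ arm after annealing.

**1. Why could chasing unsequenced resistant clones mislead her?**

Most would still encode serine. She would compare the control protein with itself and might conclude that the residue has no effect.

**2. How should she build the oligo?**

She should use a locked nucleic acid at position 13, DNA at position 5, and phosphorothioates only at linkages 5–6, 6–7 and 7–8. These guard the bonds immediately inward of the alanine change and can make double edits the large majority. A terminal block fails because cutting occurs beyond it. A block further inward helps less, probably because cuts can still fall between it and the mutation.

**3. How many colonies should she sequence?**

Seven give over a 95% binomial chance of three double edits if retention is at least 70%. Support comes from one locus and position, so she should first estimate retention by piloting protected and plain oligos.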